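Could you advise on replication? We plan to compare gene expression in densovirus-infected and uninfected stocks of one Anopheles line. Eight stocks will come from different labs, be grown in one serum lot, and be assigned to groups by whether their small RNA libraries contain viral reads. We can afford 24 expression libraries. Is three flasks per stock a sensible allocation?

Before counting flasks, look at how the groups get their labels. Membership depends on a by-product of the condition, and real cases that don't generate it will land among the controls. Yeast geneticists meet this when mutants correctly repair a nutritional gene yet, for unknown reasons, fail to grow on selective plates and are assigned to the wrong repair pathway.

Your selective plate is the small RNA profile. With infected stocks in both groups, you could underestimate the effects of infection, and extra flasks would only repeat the wrong labels.

A persistently infected mosquito stock can give essentially no densoviral small RNAs while another of the same line gives many. Leave stocks without viral reads unassigned, and first test all eight by RT-PCR, using random-primed cDNA, two viral amplicons and a host control. Group them by confirmed results, recording small RNA response separately. Then allocate libraries, treating the stock as your replicate. If all eight are positive, you will need uninfected stocks before starting.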